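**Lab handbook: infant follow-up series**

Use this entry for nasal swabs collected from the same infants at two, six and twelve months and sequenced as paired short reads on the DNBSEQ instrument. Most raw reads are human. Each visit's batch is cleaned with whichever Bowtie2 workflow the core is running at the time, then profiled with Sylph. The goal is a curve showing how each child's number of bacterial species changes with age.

1. **Retrieve every visit's original reads from controlled storage.** Joining existing tables can turn a workflow update into an apparent age effect. Adding very-sensitive-local, unpaired host removal can eliminate roughly two of every three detected species.
2. **Run all visits through two T2T-CHM13 filters.** Use default end-to-end Bowtie2 for one and `--very-sensitive-local` with separate mates for the other, keeping only intact surviving pairs. This separates stringency from age.
3. **Hold Sylph's settings fixed and record 1 − (sensitive count / default count) for every swab.** The expected drop rests on narrow evidence, so we need our own value.
4. **Do not waive this because Bray-Curtis distances are small or viral controls survive.** Both can look excellent while scarce bacteria disappear.
5. **Draw each child's curve under both filters.** Strict filtering may remove real species, false calls or both, so neither curve is the reference truth.
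6. **Report both, and flag any age trend that appears under only one.** Readers need to know when a conclusion depends on processing.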